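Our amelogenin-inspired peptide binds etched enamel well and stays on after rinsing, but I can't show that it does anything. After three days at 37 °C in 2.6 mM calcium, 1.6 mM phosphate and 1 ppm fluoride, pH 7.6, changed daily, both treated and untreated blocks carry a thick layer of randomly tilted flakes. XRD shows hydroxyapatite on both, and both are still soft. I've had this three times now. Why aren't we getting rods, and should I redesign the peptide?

I wouldn't redesign it yet. Your untreated blocks grow the same thick layer, so the solution is probably precipitating spontaneously and burying any peptide effect. At that supersaturation and pH, flakes of octacalcium phosphate readily form and convert to apatite while keeping their shape. That would explain both the XRD and the soft, porous coating.

Switch to an artificial saliva, starting with 1.5 mM calcium and 0.9 mM phosphate at pH 7.0, with 20 mM HEPES and about 130 mM KCl. Milder solutions can still precipitate, so first incubate it without enamel for a day at 37 °C. If sediment appears or turbidity at 405 nm rises, lower the calcium, phosphate or pH.

Run that and your current recipe at 1, 5 and 10 ppm fluoride, with and without peptide, using three blocks each per time point. Fluoride favours needles over plates, and 1 ppm can be depleted quickly, so allow at least 10 mL per block and keep changing daily. Stand the blocks vertically so precipitate can't settle on them.

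Ordered growth is slow, so examine fractured cross sections at three and six days, looking for aligned crystals continuous with the enamel. If only treated blocks show a thin ordered layer, incubate longer. Include a resin blank, since flakes there point to indiscriminate precipitation. Choose the condition where controls grow little, then compare hardness after brief sonication. Fluoride alone can give rods, so the peptide must beat its matched control.

If it doesn't, try a tenfold concentration range either way and reapply daily, since strong binders can block growth. I'd redesign only if that also shows no benefit over a scrambled control.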